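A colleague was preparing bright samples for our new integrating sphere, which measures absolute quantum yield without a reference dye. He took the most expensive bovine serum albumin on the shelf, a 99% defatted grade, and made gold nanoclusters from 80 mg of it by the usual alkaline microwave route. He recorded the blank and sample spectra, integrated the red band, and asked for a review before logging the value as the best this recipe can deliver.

His measurement may be accurate, but the sample is probably short of the recipe's best. He got the largest factor right by using very pure protein. However, defatting removes bound fatty acids that help the clusters emit, and that loss is present whichever instrument collects the light. The easier unfolding of defatted albumin does little to compensate, since hot alkali unfolds ordinary albumin about as far.

He should make another 80 mg batch and halve it immediately after synthesis. One half receives 62 µL of palmitic acid at 15 mg/mL in ethanol, which supplies six molecules per protein. The other receives 62 µL of ethanol alone. He should then read both in the sphere on the same day, equally diluted, with 280 nm excitation and the protein's own emission excluded.

A relative improvement of around a quarter is a reasonable expectation, though it is not established across suppliers. A rising trend through one, two and six equivalents would be more convincing than a single pair. For future preparations without additives, he should order ≥98% albumin that retains its fatty acids.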